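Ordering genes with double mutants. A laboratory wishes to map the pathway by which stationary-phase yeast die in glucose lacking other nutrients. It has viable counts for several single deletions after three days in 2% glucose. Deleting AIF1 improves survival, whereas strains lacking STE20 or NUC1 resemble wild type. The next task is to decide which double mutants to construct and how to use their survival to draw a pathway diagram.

A pathway map inherits any errors in its single-mutant phenotypes. At 2% glucose (110 mM), deletions capable of nearly thousandfold protection may appear neutral, although they rescue at an equally lethal dose near 10 mM. Excluding them would remove real contributors from the diagram.

Before constructing strains, titrate wild type at 0, 2, 4, 6, 8, 10, 20 and 110 mM under fixed conditions, since the threshold is not established across backgrounds. Select the first dose on the killing plateau, verifying that counts exceed the detection limit and that glucose is not exhausted. Remeasure the single mutants there and at 110 mM. With S defined as final over initial CFU, protection is P = log10(S_mutant / S_wild type).

Combine deletions that protect at either dose. For each pair, estimate the interaction P_AB − P_A − P_B, with a confidence interval, separately at each dose. Zero is consistent with independent effects, but the test is uninformative when predicted survival exceeds 100%. Compare the two maps, and label every proposed connection with the glucose concentration that supports it.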